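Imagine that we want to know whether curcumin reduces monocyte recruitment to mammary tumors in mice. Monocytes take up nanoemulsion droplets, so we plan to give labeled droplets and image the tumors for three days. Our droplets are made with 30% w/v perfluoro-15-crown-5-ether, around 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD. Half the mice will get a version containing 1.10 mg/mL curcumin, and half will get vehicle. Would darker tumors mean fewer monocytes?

You can't say until you know what was in the syringes. In this formulation, DiD droplets can be darker with curcumin before they ever meet a cell. You wouldn't predict it from the peaks, since curcumin emits green and DiD absorbs red. With DiR, the two versions are about equally bright. Now, that picture rests on very little data, and we don't know that it holds inside a mouse. But a difference in the syringe could look just like the treatment effect you're hoping for.

So begin at the bench. For each dye you're considering, take one stock and make curcumin and vehicle emulsions on the same day, at least two batches of each. Use your final oil and dye concentration, and treat them alike in every other way, including storage. Read them together, straight and then at one in two, four, eight and sixteen in water. Divide curcumin by vehicle. You want one, within the variation among your batches.

Next, remember that mice are warm. Both dyes lose signal in these emulsions across 72 hours at 37 degrees, so run a separate incubation, with reference samples at 4 degrees. For DiR, swap the olive oil for Miglyol 812, a medium-chain triglyceride. With curcumin and 25 micromolar DiR, that cuts the loss, though you'll still see some. And once you've changed the oil, you must repeat the brightness comparison.

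Could you use a visible dye, perhaps for tumor sections? Ten micromolar DiI, loaded alongside DiR, keeps its signal through that incubation in either oil. Whether curcumin dims it is an open question, so it gets the same comparison. And if you're stuck with a dye whose signals disagree, try calibrating each formulation on its own first.

For our tumor experiment, then, replace DiD with DiR, and hold off injecting until the final curcumin and vehicle preparations have been through both checks.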